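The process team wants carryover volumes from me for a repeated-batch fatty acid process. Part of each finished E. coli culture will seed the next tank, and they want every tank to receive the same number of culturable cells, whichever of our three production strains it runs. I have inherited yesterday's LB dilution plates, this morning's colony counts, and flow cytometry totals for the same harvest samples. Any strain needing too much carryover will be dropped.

I should keep these plates and count them until the numbers stop rising before I calculate any volume. Cells stressed by their product can keep yielding new colonies for about five days, and similar strains can differ widely in that delay. If only a quarter of one strain's colonies are showing, I would prescribe four times the volume it needs, and we might drop our best survivor. Replicates would repeat the error.

First, I will confirm that the plates are nonselective and cover independent cultures, several dilutions, an inactive-enzyme control and blanks. If they do not, I will replate from a fresh harvest.

Second, I will mark the colonies from the night at 37°C, bag the plates against drying, and move them to room temperature. The sparse ones stay too, as they may become the countable ones.

Third, I will mark additions every day for at least five days, stopping only when each strain has had two successive days with none. The blanks stay out equally long so that I can spot contamination.

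Fourth, I will choose plates ending with roughly 30–300 colonies and calculate CFU/mL = colonies / (mL plated × dilution as a fraction). Dividing by total cells/mL gives the culturable fraction, which should be near one for the control.

Fifth, I will divide each overnight count by its final count. Unequal ratios would mean that this morning's numbers could not even compare the strains fairly.

Finally, carryover in mL equals the required CFU divided by the final CFU/mL. I will list days to plateau beside each volume, since equal culturable numbers do not guarantee that tanks restart equally fast.

The evidence for five days is thin, so I will let the plates decide, and find the endpoint again if the construct or harvest age changes. A membrane stain offers no shortcut, because intact cells may never form colonies.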